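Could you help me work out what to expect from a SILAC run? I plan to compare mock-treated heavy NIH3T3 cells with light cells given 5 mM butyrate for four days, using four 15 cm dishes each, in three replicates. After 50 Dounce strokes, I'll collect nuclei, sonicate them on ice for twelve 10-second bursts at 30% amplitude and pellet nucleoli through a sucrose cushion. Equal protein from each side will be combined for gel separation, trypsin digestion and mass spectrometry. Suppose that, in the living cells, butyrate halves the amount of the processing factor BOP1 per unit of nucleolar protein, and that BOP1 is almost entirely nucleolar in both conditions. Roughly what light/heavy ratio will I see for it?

You should see a light/heavy ratio of about 0.5, or about −1 on a log2 scale.

Combining equal protein from the two preparations means that the ratio compares BOP1 per unit of nucleolar protein, which is exactly the quantity that butyrate halves. After mixing, light and heavy forms pass through the gel, digestion and mass spectrometer together, so losses at those stages cancel.

The steps before mixing deserve a moment's thought, since homogenisation and sonication could fragment nucleoli or carry other material into the pellet. However, nucleoli are dense and withstand sonication much better than the surrounding nucleus, which is why short bursts on ice followed by a sucrose cushion are the standard way to isolate them. Losing some nucleoli mainly reduces yield, and matching protein amounts corrects for that. Contaminating nucleoplasm or cytoplasm brings in almost no BOP1, so it merely dilutes the protein, and similar dilution on both sides leaves the ratio unchanged.

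Even a moderate difference in purity would have little effect. As a rough illustration, if the treated preparation were 70% nucleolar protein and the control 80%, you would measure 0.5 × 70/80, or about 0.44. To hide the change entirely, the control would have to be only half as pure as the treated sample, and nothing in your parallel processing suggests that.

Expect the heavy BOP1 peptide peaks to be about twice as intense as their light partners, with modest scatter among the three replicates.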